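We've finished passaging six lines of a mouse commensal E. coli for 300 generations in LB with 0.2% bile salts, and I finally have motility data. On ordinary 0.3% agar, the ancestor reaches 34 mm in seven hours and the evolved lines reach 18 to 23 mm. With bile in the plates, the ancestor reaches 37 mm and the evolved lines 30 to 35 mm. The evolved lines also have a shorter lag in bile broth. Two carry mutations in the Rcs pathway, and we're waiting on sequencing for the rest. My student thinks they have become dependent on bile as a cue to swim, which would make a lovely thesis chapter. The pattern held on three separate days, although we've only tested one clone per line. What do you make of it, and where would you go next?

The pattern looks real, but dependence overstates it, since the lines still swim without bile. My bet is that bile adaptation carried a motility cost that bile partly relieves. Rcs is a good suspect because it represses flhDC, although bile usually activates Rcs, so the rescue needs explaining. Their shorter lag could also give them a head start on bile plates. Bile salts can also soften 0.3% agar and widen halos, although that alone wouldn't obviously explain why the evolved lines gain more than the ancestor.

I'd proceed in this order.

1. Measure halos hourly with and without bile, alongside growth curves. Compare firmness first by how far identical small beads sink, and if the bile plates are softer, raise their agar to match. A steeper expansion slope at matched firmness without faster growth argues for a motility effect. Include three clones per line, and test the ancestry by bile interaction with lines as your replicates.

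2. Track cells grown and kept in broth with and without bile, which removes the gel as a factor, measuring motile fraction, speed and tumbling. Add fliC and rprA reporters for flagellar expression and Rcs activity. Your student's idea predicts that bile raises flagellar expression or activity more in the evolved lines.

3. Try a nonionic surfactant such as Tween 80, checking firmness here too. A similar rescue would suggest a physical effect rather than a specific cue.

4. Repair the Rcs mutations and move them into the ancestor to test causation. Check the remaining genomes for insertions around flhDC too.

If you have lines passaged in plain LB, include them, because passaging alone can change motility. Otherwise, start some now. Either a cue or a trade-off would make a good chapter.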